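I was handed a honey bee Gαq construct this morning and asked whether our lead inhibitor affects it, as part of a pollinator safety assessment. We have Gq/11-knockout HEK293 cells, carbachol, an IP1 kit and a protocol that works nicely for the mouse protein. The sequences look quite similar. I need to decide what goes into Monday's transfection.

IP1 accumulates when carbachol activates M3, M3 activates properly folded Gαq, and lithium blocks IP1 breakdown. My bee protein will depend on human cells for both folding and activation. Nematode Gαq can be completely silent there despite strong sequence similarity, and may stay so with just the chaperone RIC-8A or just extra M3. Two simultaneous bottlenecks would explain that, though this is unproven. If I tried each fix separately, I could throw away both things I need.

So Monday's main dish gets everything: 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector, with 24 µg polyethylenimine for 2.8 million cells.

Other groups have had mixed outcomes, and bees may differ from worms, so I must check. I will also omit either helper and both, make Gαq-free counterparts of every dish, and include mouse Gαq.

On Wednesday I will titrate carbachol to 100 µM and subtract basal IP1. The inhibitor waits until I have a rising curve above its counterpart in three separate transfections.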